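Whatever is released briefly and removed steadily may be gone by the time its consequences show. My reading on bacterial pigments offers an example. Homogentisate, the precursor of brown pyomelanin, can peak at the first hint of colour and nearly disappear while the culture keeps darkening, probably because it oxidises quickly. Someone analysing the brownest flask could reject the correct pathway. So the most convincing-looking specimen may be a poor one to assay.

Now for my own job.

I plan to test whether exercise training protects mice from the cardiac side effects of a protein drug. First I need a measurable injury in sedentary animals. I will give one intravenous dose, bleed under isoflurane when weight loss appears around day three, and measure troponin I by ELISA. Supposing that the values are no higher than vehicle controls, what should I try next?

I too would be letting an outward change choose the moment for measuring a short-lived molecule. Weight loss is my brown flask, and troponin my precursor. It can be high in mice that look fine and normal in sick mice with damaged hearts, probably because leakage dies down. I might raise the dose needlessly or abandon a usable model.

The remedy differs, though. First colour is the right cue for the bacteria, but first signs may already be too late in mice, where markers can rise about two days beforehand.

I should keep the dose and move the bleeds to about 24 and 48 hours, adding 6–8 hours if numbers permit, each with identically bled controls. Labs disagree about whether the rise ends after 36 hours or lasts through 48, so I must check mine before training any animals. Ordinary histology could also come back blank, so I will put some heart into glutaraldehyde for electron microscopy.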